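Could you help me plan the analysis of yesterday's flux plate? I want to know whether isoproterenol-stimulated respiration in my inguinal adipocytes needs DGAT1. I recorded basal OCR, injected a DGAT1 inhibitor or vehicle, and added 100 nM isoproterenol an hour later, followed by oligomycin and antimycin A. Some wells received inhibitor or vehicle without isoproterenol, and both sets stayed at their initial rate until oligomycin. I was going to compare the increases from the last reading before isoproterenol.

A quick subtraction overstates inhibition when the inhibitor itself raises resting respiration without moving the peak, as thapsigargin can in adipocytes. The response then has to be measured from before the drug. Your inhibitor-only wells stayed at their initial rate, just like vehicle, so that problem is absent and your planned comparison is right.

1. Plot the full traces and look for failed injections or wells that lost their cells.
2. For each stimulated well, subtract the last reading before isoproterenol from the peak.
3. Average those increases within each group, and calculate the sensitive fraction as 1 − (mean increase with inhibitor / mean increase with vehicle).
4. Look at the oligomycin step to see whether the stimulated respiration is ATP-linked, as it should be if lipid cycling drives it. The rate left after antimycin A shows the non-mitochondrial oxygen consumption.
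5. Repeat with independent cell preparations and report the spread of the fraction across them.

If the increase is reliably smaller with the inhibitor, check viability and cell number. Once toxicity is excluded, dependence on DGAT1 is plausible, and knocking the enzyme down would give you an independent test.

If the increases are alike, make sure the assay could have revealed a loss. Run FCCP in parallel wells to see whether the cells have respiratory capacity above the isoproterenol peak, and consider whether albumin in the medium is binding your compound. Combined inhibition of ATGL and HSL is a useful positive control, since it should remove most of a response that relies on lipolysis. Bear in mind that another pathway could also compensate for the blocked one.

For yesterday's plate, go ahead with the increases exactly as you defined them.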